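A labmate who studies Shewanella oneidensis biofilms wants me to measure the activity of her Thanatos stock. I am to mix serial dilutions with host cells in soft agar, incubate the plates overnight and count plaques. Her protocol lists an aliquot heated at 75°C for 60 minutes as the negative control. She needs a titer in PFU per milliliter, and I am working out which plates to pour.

The heated aliquot makes me pause, because such stock may increase attached biomass in crystal violet assays. As a baseline there, it could mask stimulation and overstate clearance. That finding varies from lab to lab, so if I were staining biofilm I would test her stock against an equal volume of plain medium.

But I am counting plaques, and extra biomass cannot create one. The negative control does not enter the titer calculation either. Her control is valid.

I will make tenfold dilutions, mix 100 µL of each with host cells and soft agar, and pour replicate overlays. The heated aliquot gets the same handling and should give an unbroken lawn. Plaques on that plate would send me looking for incomplete inactivation or contamination before repeating the assay.

With a clear negative result on the control, I will choose a dilution with well-separated plaques, divide the mean count by 0.1 mL times that dilution expressed as a fraction, and give her that titer.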